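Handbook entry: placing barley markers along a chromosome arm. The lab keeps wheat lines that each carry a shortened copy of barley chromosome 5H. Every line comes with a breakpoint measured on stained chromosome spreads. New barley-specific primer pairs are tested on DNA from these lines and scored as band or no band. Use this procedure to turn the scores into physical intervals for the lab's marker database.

1. Confirm each marker's arm, using plain wheat and the intact addition line as additional controls. This establishes specificity, but does not validate any breakpoint.
2. Score several independent deletions, including known distal markers spread along the arm. One control can miss a retained fragment.
3. Sort the lines by remaining arm length and confirm that losses are nested. A marker missing from a longer arm must be missing from every shorter one. This is the essential check, because microscopy measures one chromosome while PCR samples the whole genome.
4. If a line repeatedly violates the order for several markers, stop using its breakpoint and look up its other aberrations. Wheat 1AL6 is the cautionary example. It nominally breaks at 0.56, yet retains some markers missing from 1AL3 (0.61), so that arm is binned with 1AL3 and 1AL1 instead. Whether our barley stocks do anything similar has to be tested.
5. Using only consistent lines, place each marker between the longest arm lacking it and the shortest arm carrying it.
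6. Compare with linkage order, where broad disagreement warns of a faulty boundary.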